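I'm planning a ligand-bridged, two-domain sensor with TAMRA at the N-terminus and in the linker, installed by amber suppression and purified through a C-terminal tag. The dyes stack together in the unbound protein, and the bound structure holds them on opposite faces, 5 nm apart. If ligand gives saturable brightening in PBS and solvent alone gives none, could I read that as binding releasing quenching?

Truncated chains are the usual worry with two amber codons, but your C-terminal purification removes them.

Your design does resemble one in which added quenching goes to waste. That requires the quenching to persist after binding. It possibly explains why a linker dye weakens rapamycin sensors, which do better with one N-terminal dye followed by the tryptophan-rich domain.

Your dyes, however, start in contact and finish 5 nm apart. Stacked dyes cannot keep quenching by contact at that distance, so binding releases what the second dye adds. Yes, your interpretation would be sound. Keep both labels, titrate the ligand beside the solvent control, and fit a four-parameter logistic curve as usual.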